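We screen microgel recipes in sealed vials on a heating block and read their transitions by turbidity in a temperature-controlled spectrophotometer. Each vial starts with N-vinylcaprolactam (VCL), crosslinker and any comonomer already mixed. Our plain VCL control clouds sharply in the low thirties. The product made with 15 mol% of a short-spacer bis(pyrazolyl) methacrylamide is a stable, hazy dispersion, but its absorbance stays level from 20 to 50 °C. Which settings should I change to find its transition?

Most people would first dilute the sample and widen the temperature scan. Neither will help if the particles contain no thermoresponsive polymer, which is likely here. When present from the start at this loading, a fast comonomer with pyrazoles close to the backbone can form particles almost entirely by itself. They scatter light, but have no VCL shell to collapse.

Check composition before adjusting the instrument. Dialyze and dry the product, then run proton NMR on m grams in deuterated chloroform with a measured amount of benzyl benzoate. Using an unobstructed pyrazole peak above 6 ppm, calculate comonomer moles as n = n_standard × (I/H)/(I_standard/H_standard), where I is peak area and H is proton count. VCL moles are approximately v = (m − nM)/139.2, with M the comonomer molar mass.

If n/(n + v) approaches one and poly(VCL) peaks are missing, change the synthesis. Set up vials with a long-spacer pyrazole methacrylate, or inject your present comonomer about three minutes after the initiator. Late injection only partly corrects the enrichment, so analyze those products before returning to turbidity scans.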